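Small tumours from highly viable B16F10 melanoma cells are easily blamed on poor injection. The fault may lie days earlier, since crowded cultures darken and form tumours less well, probably by entering a slower-growing state. In general, a check on the day of use can miss what cultivation has changed.

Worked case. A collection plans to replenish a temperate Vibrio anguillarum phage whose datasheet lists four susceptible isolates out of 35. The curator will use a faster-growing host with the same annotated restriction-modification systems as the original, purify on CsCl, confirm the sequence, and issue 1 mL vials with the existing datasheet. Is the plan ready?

An old description is being attached to material raised in a new way, although acquired states can survive into later use. The host switch is the counterpart of crowding, and sequencing, like viability, may be blind to its effects. Users could find supposedly resistant controls inhibited. Here there is no darkening to warn them, so performance must be measured.

The plan needs another step. A different propagation host can widen or narrow the spot-test range severalfold despite all the curator's checks, with DNA methylation the suspected cause. Grow the plaque-purified phage on both the original and the new host. Spot both stocks on all 35 isolates at equal titre, in triplicate, and issue each with its own results and the name of its host.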